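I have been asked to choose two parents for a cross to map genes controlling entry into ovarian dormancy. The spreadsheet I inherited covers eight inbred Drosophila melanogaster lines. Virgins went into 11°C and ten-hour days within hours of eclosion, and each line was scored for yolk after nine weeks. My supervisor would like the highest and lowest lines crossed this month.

With this ranking, I might map escape from arrest when we want entry. Yolk typically shows in about half of females within a fortnight, bottoms out near week three, and returns to about half by weeks six to nine in unbroken cold. That schedule is only a guide, so I need each line's own window. I will score four independent vials of ten per line at weeks 0, 1, 2, 3, 4, 6 and 9, counting females with any chamber at least at stage 8, then choose parents whose minima differ most.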